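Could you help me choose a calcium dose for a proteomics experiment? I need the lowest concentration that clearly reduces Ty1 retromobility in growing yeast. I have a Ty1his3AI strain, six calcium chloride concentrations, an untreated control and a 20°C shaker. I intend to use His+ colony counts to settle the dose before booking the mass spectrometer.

Most people would first grow every dose to saturation. That can lower apparent rates roughly sixfold and hide calcium's inhibition, so you could reject an effective dose.

Instead, seed replicates at 5,000 cells/mL from 30°C starters. Harvest each in mid-exponential phase after about eleven doublings at 20°C, however long that takes. Plate immediately, since regrowth progressively depletes the His+ fraction. Choose the lowest dose that clearly reduces His+ colonies per viable cell. Your background may respond differently, so verify that dose at a second exponential density.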